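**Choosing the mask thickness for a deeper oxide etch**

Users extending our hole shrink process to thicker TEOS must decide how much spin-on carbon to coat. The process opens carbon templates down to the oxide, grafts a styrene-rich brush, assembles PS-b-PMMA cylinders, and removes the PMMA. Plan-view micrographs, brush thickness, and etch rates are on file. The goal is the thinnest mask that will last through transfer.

1. Test wetting on both materials, because the brush can leave TEOS PMMA-wetting while making carbon PS-wetting. Anneal lamellar PS-b-PMMA at 1.25 periods on bare and brushed coupons. With PS uppermost, islands indicate PS preference and holes indicate PMMA preference. Use bare oxide as the PMMA-wetting control.

2. If the walls prefer PS and the floor prefers PMMA, allow for tens of nanometers of hidden residue. The floor gathers a separate PMMA layer, and the attached PS plugs the space below the cylinder. Obtain the actual thickness by cross-sectional TEM, since plan views cannot show it.

3. Calculate directional oxygen time as residue thickness divided by in-hole rate, plus overetch. Using brush thickness here can understate this step's mask loss about tenfold.

4. Multiply each etch time, oxygen and fluorocarbon, by its mask erosion rate. Sum the losses and add a margin. Do this for both carbon and PS, because the PS defines the shrunk diameter.

5. Remeasure at the chosen thickness, since geometry and fill affect the plug. Then etch, strip, and verify the oxide holes.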